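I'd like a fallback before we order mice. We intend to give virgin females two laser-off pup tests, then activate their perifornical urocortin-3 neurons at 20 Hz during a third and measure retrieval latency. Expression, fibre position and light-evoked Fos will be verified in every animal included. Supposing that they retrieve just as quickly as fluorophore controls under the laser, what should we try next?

Failed stimulation is the obvious suspect, but your histology and Fos checks would already have addressed that.

Look instead at the two rehearsals that precede the intervention. A test that trains its subject can change what later tests are able to reveal, because a practised response may withstand something that would have disrupted a new one.

Here the rehearsals are the laser-off pup tests. Even one can leave a virgin female parental despite later stimulation of these neurons, probably because she has learned to parent. The evidence is limited, but your null result could mean that the baselines erased the effect, and you would wrongly dismiss the circuit.

Try fresh females, since reordering tests in the old cohort cannot undo its experience. Better still, start this way. Allow about fifteen per group, with no pup familiarisation or screening for retrievers. Run five-minute tests a day apart with the laser ON, OFF, then ON, treating controls identically and stopping if a pup is bitten. Analyse the group-by-session interaction. Expect controls to improve and stimulated females to fall back mainly in the second ON session.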